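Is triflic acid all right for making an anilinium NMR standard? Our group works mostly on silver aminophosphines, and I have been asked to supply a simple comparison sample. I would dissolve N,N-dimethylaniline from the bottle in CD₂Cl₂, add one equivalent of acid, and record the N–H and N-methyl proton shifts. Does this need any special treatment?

Best answer: The ordinary procedure will do. Acid choice becomes critical with certain silver samples: one aminophosphine silver chloride complex loses its metal when triflic acid protonates phosphorus, and needs HCl at −70 °C to protonate nitrogen instead.

Dimethylaniline contains neither silver nor phosphorus, so it has no Ag–P bond to lose. Triflic acid simply gives the anilinium salt, which has no need of cold storage between scans. Add your one equivalent slowly to the chilled solution to control the heat, then record the spectrum at your usual temperature.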